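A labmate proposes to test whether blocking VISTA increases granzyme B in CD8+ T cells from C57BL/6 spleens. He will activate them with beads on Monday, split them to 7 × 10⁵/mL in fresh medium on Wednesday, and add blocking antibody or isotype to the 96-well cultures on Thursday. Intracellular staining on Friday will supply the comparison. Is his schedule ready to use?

Wednesday's split needs to change. Activated mouse CD8+ T cells taken below about 3 × 10⁶/mL in 96-well plates lose their surface VISTA within 24 hours. By Thursday he would have little or nothing to block, and equal granzyme B on Friday would say little about the antibody. Cells left dense retain the protein for at least 72 hours.

He should reseed both arms at 3 × 10⁶ live cells/mL and keep them dense through Friday. A reasonable first choice is 6 × 10⁵ cells in 200 µL, with daily attention to viability and medium color.

I would also drop the complete medium change. The benefit of crowding may come from conditioned or oxygen-depleted medium, although that is unproven. He should carry over some supernatant, feed by partial replacement, and restain the day after either step.

On Thursday, before dosing, he should verify VISTA on live cells against an isotype control. On Friday he should stain spare untreated wells to see whether it lasted. With those revisions and a positive Thursday stain, he should go ahead.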